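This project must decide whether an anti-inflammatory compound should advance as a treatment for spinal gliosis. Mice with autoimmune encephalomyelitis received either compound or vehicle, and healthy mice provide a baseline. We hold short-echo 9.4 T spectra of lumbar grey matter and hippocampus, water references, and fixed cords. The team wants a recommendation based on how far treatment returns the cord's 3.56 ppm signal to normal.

The usual first move would be to label the peak myo-inositol and score any reduction as less gliosis. That could advance the wrong compound, because glycine appears to dominate this signal in lumbar cord. Treatment might lower glycine while leaving glia unchanged.

We will therefore establish what changed before judging efficacy.

1. Retain consistently placed voxels with water linewidths of about 28 Hz or less.
2. Fit through 4.2 ppm with glycine and myo-inositol both in a sequence-matched basis.
3. Verify that dropping glycine clearly worsens residuals at 3.45–3.65 ppm only in cord. Since evidence for the assignment is narrow, also check phantoms and, where possible, a few 30 ms scans, in which glycine should outlast myo-inositol.
4. Count the animals per arm with Cramér-Rao bounds within 15%. If myo-inositol rarely qualifies, record its treatment response as undetermined.
5. Confirm stable creatine against water, then compare ratios.

The recommendation will depend on astrocyte and microglial staining of the stored cords. A fall in glycine alone will support only an effect on amino acid metabolism.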